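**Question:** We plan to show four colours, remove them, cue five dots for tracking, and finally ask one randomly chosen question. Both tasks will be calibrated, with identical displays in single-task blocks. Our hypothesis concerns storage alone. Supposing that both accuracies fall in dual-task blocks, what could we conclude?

**Best answer:** One response can't disrupt another, since you collect only one.

Your design does enclose one task within another. Such unequal timing can shift the loss onto the enclosing task, probably because people favour the enclosed one. Memory then suffers while tracking looks independent. That misleads when someone wants a general test of interference and trusts an absent tracking cost.

You are asking about storage, however, for which separate encoding periods are useful: starting together could add competition while the colours are being taken in. Your supposed tracking cost is also present, so there is no null to misread.

Keep the sequence, and compare each observer's dual-task accuracies with their baselines. If both fall, conclude that holding colours and tracking interfere even when encoded at separate times.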